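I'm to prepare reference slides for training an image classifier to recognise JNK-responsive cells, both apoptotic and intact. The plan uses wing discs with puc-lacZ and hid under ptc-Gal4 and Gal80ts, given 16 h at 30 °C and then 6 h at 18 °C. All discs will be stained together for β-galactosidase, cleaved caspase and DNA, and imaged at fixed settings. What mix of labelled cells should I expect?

Anyone training a classifier worries about batch effects, but a shared stain and fixed settings should keep those small.

I'm less comfortable that my labels depend on a product of the cells I'm killing. As a cell fails, it can stop making or retaining such a product, and end up resembling one that never responded. Cultures infected with a lethal fluorescent virus do this: the cells furthest along go dark and get scored as uninfected.

My equivalent of that fluorescence is β-galactosidase, and the cells furthest along are those deep in apoptosis. On this schedule I should expect bright survivors and plenty of caspase-positive cells with little reporter, probably because dying depletes it. I'd have few double-positive examples, and I'd be teaching the software that apoptotic cells don't activate JNK.

So the mix depends on my timetable. I can't just fix immediately after a brief pulse, since puc-lacZ happens to appear hours after caspase activation. I'll use 6 h at 30 °C followed by 6 h at 18 °C, accepting less killing to get reporter in both classes. Shifted discs without hid will define baseline. Before annotating anything, I'll look for double-positive cells, lengthening recovery if the reporter hasn't risen and trimming the pulse if only survivors carry it.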